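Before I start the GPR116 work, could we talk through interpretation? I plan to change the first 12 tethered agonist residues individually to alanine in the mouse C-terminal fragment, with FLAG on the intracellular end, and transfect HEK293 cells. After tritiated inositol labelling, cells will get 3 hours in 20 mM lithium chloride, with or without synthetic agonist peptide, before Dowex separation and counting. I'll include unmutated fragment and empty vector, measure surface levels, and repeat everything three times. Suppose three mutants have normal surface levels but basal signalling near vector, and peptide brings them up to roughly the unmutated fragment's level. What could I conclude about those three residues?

The C-terminal fragment signals constitutively because its exposed N-terminal stalk binds its own transmembrane pocket and activates Gq. Lithium blocks inositol phosphate breakdown, so your counts accumulate that activity. Synthetic peptide supplies the agonist separately, which tests whether the rest of the receptor still works when its own stalk doesn't.

Could the FLAG tag distort that response? It's on the intracellular end, away from the peptide's binding site, and any effect on coupling would be shared with the unmutated fragment. Rescue also shows that the tagged mutants can signal, so the tag doesn't explain their low basal activity.

You can therefore conclude that these three side chains are needed for the tethered agonist to activate the receptor efficiently. Normal surface levels exclude a delivery defect, and rescue to about the unmutated level argues against gross misfolding or lost G protein coupling. They probably contact the pocket or hold the stalk in its active shape, although this assay doesn't distinguish those roles.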